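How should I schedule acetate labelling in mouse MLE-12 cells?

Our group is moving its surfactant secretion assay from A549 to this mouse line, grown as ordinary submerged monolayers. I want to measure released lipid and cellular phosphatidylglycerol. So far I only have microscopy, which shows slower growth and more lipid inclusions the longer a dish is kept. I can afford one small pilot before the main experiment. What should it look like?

Most people would keep feeding until the cells look differentiated and label then. In unpassaged A549 cells in DMEM, that misses the productive period. Secretion relative to protein is best at about a week, and phosphatidylglycerol synthesis is nearly gone within four. Arrested growth, lipid stores and returning surfactant protein A coincide with failing metabolism and cell death. Crowding is the likely reason, so your line could be vulnerable too, although those dates may not carry over.

Spend the pilot on harvests at days 4, 7 and 10. Plate sparsely, starting near 3,000 cells per square centimetre, and feed regularly. Give each set 0.5 µCi/mL carbon-14 acetate in serum-free medium for its final 48 hours. Extract the medium and calculate (lipid counts per mL × mL of medium) / cell protein. Resolve cellular lipids by thin-layer chromatography, recording actual phosphatidylglycerol counts as well as percentages.

Stain unlabelled companion wells with annexin V and propidium iodide, because disintegrating cells release lipid too. Then choose the day that combines high output with good viability.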